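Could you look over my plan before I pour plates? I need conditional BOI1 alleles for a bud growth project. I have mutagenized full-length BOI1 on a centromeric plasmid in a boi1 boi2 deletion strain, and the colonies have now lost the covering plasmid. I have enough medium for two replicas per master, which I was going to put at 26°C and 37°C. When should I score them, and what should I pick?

Move your warm replica to 35°C, checking the shelf with a thermometer. Some Boi1 mutants altered near the predicted lipid pocket fail there but grow fairly well at 37°C, perhaps because hotter cells contain more PI(4,5)P2. Your planned pair would pass them as normal, and they would never reach retesting. Add a third replica at 37°C if you find more medium. After two days, pick anything growing at 26°C that fails when warm. This behavior is known from only a few alleles, so spot your picks beside wild type at 26, 30, 35, and 37°C, and use each one's worst temperature.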